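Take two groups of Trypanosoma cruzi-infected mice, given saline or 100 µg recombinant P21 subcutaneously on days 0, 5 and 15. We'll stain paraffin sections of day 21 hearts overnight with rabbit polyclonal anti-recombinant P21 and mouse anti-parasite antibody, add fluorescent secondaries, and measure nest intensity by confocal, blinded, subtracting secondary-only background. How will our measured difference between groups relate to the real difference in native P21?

Let's start with what the treated hearts might contain that the saline hearts lack, since secondary-only subtraction won't remove anything that alters primary antibody binding. The obvious candidate is the injected protein, which our rabbit antibody will recognise. To inflate the result, it would have to persist inside nests at a level comparable to the P21 made there. But we gave a small protein under the skin, with the last dose six days before collection. Renal clearance, proteolysis and immune clearance should remove nearly all of it, and any remainder has no obvious route to concentrate around amastigotes in the myocyte cytosol. That contribution should be small.

Next, three injections amount to an immunisation, so the treated mice may have more anti-P21 antibody. Could that cover native epitopes and make their nests look dimmer? It would need to occupy a substantial share of the sites seen by a polyclonal serum. Circulating IgG is largely excluded from intact myocytes, and fixation immobilises it before sectioning opens the cells. Masking is therefore plausible for extracellular P21 and ruptured nests, but unlikely to dominate in intact ones.

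Our anti-mouse secondary will also detect endogenous IgG, which may differ between groups. That mainly affects the parasite channel and could blur nest outlines in inflamed areas. With a cross-adsorbed anti-rabbit secondary, background taken from each heart, and nests confirmed by visible amastigotes, it should have little effect on the P21 reading.

So we should expect the measured difference to follow the real difference in native P21 within intact nests, in direction and roughly in relative size, provided imaging settings are fixed and unsaturated. We should use mean intensity over parasite-positive area, so that larger nests don't pass for higher expression. The result describes P21 retained in nests, and does not measure total cardiac P21 or its secretion rate.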